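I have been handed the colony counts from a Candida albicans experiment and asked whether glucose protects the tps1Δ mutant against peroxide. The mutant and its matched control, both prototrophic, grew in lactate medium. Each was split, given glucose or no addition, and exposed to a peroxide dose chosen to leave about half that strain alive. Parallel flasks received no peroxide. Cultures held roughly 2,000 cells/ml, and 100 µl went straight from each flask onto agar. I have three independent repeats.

The tps1Δ genotype catches my eye, because these cells cannot make trehalose and can die within 20 minutes of dilution in PBS, apparently from hypoosmotic shock. Dividing by the untreated count would not necessarily rescue such data. That ratio equals true survival multiplied by d(stressed)/d(unstressed), where d is the fraction surviving dilution. If peroxide or glucose changed d, I could see protection that wasn't there and wrongly call trehalose dispensable.

So where did these cells meet buffer? They never did. At 2,000 cells/ml, 100 µl gives about 200 colonies, and the samples went directly from flask to plate. With no wash or dilution, I have no diluent to validate and no reason to request a repeat using 1 M sorbitol.

I'll do the ordinary calculation. For each repeat, I'll divide the peroxide count by its matching no-peroxide count, then compare survival with and without glucose within each strain. Since the doses differ between strains, I'll report each glucose effect separately, with its dose and its spread across repeats.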